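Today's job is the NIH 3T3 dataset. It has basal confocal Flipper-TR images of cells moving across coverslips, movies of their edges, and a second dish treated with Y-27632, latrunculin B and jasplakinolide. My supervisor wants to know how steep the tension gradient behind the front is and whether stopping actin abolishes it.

If I score edge against interior, even arrested cells will seem to have a gradient. Their outer 1–2 µm stays high, apparently because membrane off the glass reads about 0.25 ns longer. I need the extended decline behind that.

I'll trim every profile where the pooled untreated rears go flat, trying 2–3 µm, then fit τ(d) = a − G·d against edge distance out to 10–12 µm in both dishes. I expect roughly 0.01–0.02 ns/µm in persistent movers and almost nothing after arrest. The cutoff is a judgement, so I'll retry 1 µm further in.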